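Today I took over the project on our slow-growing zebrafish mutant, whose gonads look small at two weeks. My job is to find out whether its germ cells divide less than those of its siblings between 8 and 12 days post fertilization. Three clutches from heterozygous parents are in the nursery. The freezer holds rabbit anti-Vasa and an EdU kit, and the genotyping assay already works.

I will save that kit for the soma. Bathing larvae this young can light up most somatic gonad cells and no germ cells, even as their numbers grow. I could get zero in both genotypes with a convincing positive control.

What I need to order is mouse anti-phospho-histone H3, an HRP secondary and fluorescent tyramide. A mitotic marker sounds too sparse for such tiny gonads, but amplification and counting fully stained nuclei should give me something near half of wild-type germ cells on day 10. Looking only for metaphases and anaphases would lose much of that.

After titrating against a no-primary control, I will hold conditions steady and take whole-gonad stacks at 5 µm or finer. Counting each Vasa cell once, I will compute 100 × positive germ cells / all germ cells. Staging must be tight because the index changes steeply with age. G2 cells might contribute, so it is only comparative.

Results elsewhere are inconsistent, so I will test mine against germ cell numbers on days 8, 10, 12 and 14, with cleaved caspase 3 to check for death.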